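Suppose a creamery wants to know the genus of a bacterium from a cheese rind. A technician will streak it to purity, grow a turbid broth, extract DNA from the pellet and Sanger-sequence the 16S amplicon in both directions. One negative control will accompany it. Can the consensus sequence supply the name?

Start with what enters the tube: template from the organism, plus stray DNA from reagents and handling. Each contributes product roughly in proportion to its starting copies. With S copies from the organism and R stray copies, the stray share is about R / (S + R).

When S is tiny, that share is large. Minor contaminants then show up unpredictably in a community profile, and a taxon's absence from a blank cannot authenticate it. Such work calls for splitting a blank before PCR and judging taxa against a consistent dominant contaminant, if there is one.

Here the DNA comes from a turbid pure culture. S exceeds R by orders of magnitude, so the stray share approaches zero. A consensus also records the majority base at each position, which trace templates cannot shift. It therefore makes no difference which minor contaminants reach this tube.

The single routine control is enough. Confirm that it gives no band and that the traces are clean, assemble the two reads, search a curated 16S database and report the genus.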